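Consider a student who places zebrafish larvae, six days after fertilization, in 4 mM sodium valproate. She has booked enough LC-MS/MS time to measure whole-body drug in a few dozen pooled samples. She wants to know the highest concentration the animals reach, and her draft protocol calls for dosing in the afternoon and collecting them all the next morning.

She should also collect early, because internal levels can fall in a constant bath. These larvae have working livers and kidneys, and their uptake and elimination rates may change. For valproate, plan on roughly 1 : 3 : 1 at 5 min, 1 h and 18 h, reaching only 2–3% of the bath at an hour and about 1% overnight. Sample those times plus 30 min, 3 h and 8 h, and calibrate down to 0.1% of the bath. Findings differ between laboratories, so her own series must confirm the shape before she fits any plateau.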